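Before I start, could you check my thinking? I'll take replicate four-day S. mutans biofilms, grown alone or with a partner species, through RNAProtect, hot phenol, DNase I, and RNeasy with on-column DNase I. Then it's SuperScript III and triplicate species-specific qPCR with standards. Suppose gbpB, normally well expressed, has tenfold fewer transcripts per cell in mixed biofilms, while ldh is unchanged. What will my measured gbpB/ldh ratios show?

The ratio compares two S. mutans transcripts in the same extract. Differences in cell number, lysis yield and dilution by partner RNA therefore affect both and largely cancel. Gene-specific differences in reverse transcription or amplification also cancel between conditions, provided they stay constant, and ldh is unchanged by assumption.

Genomic DNA would not cancel, because it adds a similar number of copies to each target and matters most for the scarcer transcript. If it contributed a signal equal to 1% of the monoculture gbpB level, a tenfold fall would read as about ninefold. It would have to reach roughly 10% to compress the result to five- or sixfold. Hot phenol followed by two DNase treatments should leave far less than that relative to a well-expressed gene, even after a tenfold reduction. Reactions without reverse transcriptase can confirm this: a gap of at least five cycles for gbpB in the mixed samples means that DNA contributes about 3% or less.

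Partner RNA is the other systematic difference. Amplification of the partner's ldh would inflate the denominator and exaggerate the fall, but it would have to rival the S. mutans signal to cause a twofold error, which is unlikely with species-specific primers. Simple dilution by partner RNA delays both targets equally and matters only if gbpB leaves the range of the standards. Even a tenfold dilution costs only about 3.3 cycles, which an abundant transcript can readily afford.

The measured gbpB/ldh ratio in mixed biofilms should therefore be about one tenth of the monoculture ratio. At near-perfect amplification efficiency, the Ct difference of gbpB minus ldh will increase by about 3.3 cycles. Raw copy numbers for both genes may fall in the mixed samples, but the normalised result should faithfully report the tenfold reduction.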